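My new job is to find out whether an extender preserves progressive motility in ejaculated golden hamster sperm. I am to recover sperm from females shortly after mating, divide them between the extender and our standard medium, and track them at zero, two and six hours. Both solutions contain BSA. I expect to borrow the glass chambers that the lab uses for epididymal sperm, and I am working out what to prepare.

I need to tell poor swimmers from cells glued down. Fresh uterine mouse sperm mostly stick to glass by the head, BSA notwithstanding, though epididymal ones seldom do. If hamsters are similar, I could mistake less sticking for better preservation.

I'll try slides and coverslips coated with 0.5% agarose and dried overnight. For each solution, I'll split fresh ejaculated sperm between these and our chambers at matched depth, count stuck heads per 200 or so motile cells, and check that beating is undiminished. The time course goes on whichever surface leaves nearly all of them free.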